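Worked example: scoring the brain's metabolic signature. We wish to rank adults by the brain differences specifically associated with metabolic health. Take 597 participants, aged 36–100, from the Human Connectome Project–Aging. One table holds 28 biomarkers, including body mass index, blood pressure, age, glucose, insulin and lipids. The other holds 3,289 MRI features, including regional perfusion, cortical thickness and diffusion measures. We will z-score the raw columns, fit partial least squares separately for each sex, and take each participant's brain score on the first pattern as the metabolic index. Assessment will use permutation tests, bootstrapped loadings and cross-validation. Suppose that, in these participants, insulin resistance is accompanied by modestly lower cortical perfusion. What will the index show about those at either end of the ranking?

The first pattern captures the greatest covariance between the tables, whatever its source. People at opposite ends of the ranking can differ by six decades as well as in metabolism, and z-scoring does not cancel that difference. Age is itself a biomarker column, correlates with several others, and strongly affects thickness, diffusion and perfusion. To lead instead, the modest insulin-related perfusion effect would have to outweigh these widespread changes, which is unlikely. Permutation, bootstrapping and cross-validation would all endorse an ageing pattern, because it is real and reproducible.

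Non-linear age effects could also leak into later patterns and resemble a metabolic axis. That matters when interpreting those patterns, but it is secondary here, since the index uses the first.

The ranking will therefore mainly separate older adults, with thinner cortex, lower perfusion and higher diffusivity, from younger adults with the reverse. A metabolically healthy 85-year-old will probably rank as worse than an insulin-resistant 40-year-old. For a metabolic index, remove age from the biomarker table, regress flexible age terms out of both tables within the training folds, and refit. Then confirm that held-out scores track insulin resistance and show little relation to age.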